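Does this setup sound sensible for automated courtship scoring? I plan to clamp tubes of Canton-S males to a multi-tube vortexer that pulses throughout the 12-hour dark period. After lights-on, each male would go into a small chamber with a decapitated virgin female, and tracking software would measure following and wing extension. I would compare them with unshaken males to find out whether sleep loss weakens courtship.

You would probably report that sleep loss leaves courtship alone, when a longer deprivation impairs it severely. Canton-S males shaken from lights-off (ZT12) to lights-on (ZT0) court about normally that morning, whether a person or a program scores them. Moving those 12 hours to ZT16-ZT4 reduces courtship, but 16 hours gives the strong deficit.

Set the vortexer to pulse for about 15 seconds per minute from ZT12 to ZT4. On a second, matching unit, shake another group for 30 seconds per minute from ZT20 to ZT4. Both receive four hours of actual shaking and finish together. Expect the 8-hour males to lose less sleep and court much more, which shows that the amount of shaking does not explain the deficit. Crediting sleep loss alone would also take a non-mechanical deprivation method, since longer disturbance could add stress or fatigue.

Have your tracker export walking speed, because the 16-hour males will be slower too. Then film both shaken groups alongside undisturbed males for 10 minutes, starting at about ZT4.5.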